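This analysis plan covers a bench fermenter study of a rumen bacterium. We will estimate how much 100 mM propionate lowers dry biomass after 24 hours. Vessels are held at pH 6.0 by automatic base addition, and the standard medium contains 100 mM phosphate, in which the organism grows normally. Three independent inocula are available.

A quick comparison in standard medium could attribute to propionate a loss that requires phosphate too. Buffer that leaves control growth intact can sharply intensify, or even reverse, an acid's effect.

We will therefore run each inoculum with and without propionate at 0, 10, 50 and 100 mM added phosphate, logging titrant and adding no balancing salt. We will calculate biomass ratios within each level and fit biomass against propionate, phosphate and their interaction. Differing effects will be reported separately. Evidence outside simple broth cultures is thin, so these runs will test whether the concern applies.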